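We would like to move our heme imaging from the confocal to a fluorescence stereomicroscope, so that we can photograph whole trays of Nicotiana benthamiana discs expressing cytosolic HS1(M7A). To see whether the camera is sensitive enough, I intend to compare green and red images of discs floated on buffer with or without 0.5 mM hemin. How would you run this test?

Your signal arises when heme quenches EGFP while mKATE2 stays bright. Surfactant-free hemin causes no detectable sensor response in these discs, so a good camera could look inadequate. Raise heme internally with 1 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, in darkness, and lower it with 250 µM gabaculine in PBS. Allow 24 hours and include buffer controls. Labs disagree about hemin, so check alongside whether it reproducibly takes rinsed discs below vehicle and brief-dip ratios. Judge the camera by whether green/red falls with the precursor and rises with gabaculine.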